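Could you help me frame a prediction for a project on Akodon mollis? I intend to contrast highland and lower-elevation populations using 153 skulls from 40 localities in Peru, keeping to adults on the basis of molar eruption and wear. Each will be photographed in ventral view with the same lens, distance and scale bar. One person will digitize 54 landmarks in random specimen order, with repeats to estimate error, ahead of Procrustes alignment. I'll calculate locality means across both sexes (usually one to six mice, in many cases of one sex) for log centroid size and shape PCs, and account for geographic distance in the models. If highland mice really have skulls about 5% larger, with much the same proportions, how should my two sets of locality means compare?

Procrustes alignment removes scale from the shape coordinates, while centroid size retains it through your scale bar, so you can predict the two separately.

One thing to weigh is that a locality represented by a single sex carries any sex difference into its mean. Skull dimorphism in mice like these is generally modest, though. If males were roughly 2% larger, a single-sex mean would sit only 1% from a balanced one, and even 70% males in the highlands against 30% lower down would create a difference of just 0.8%. Mimicking or erasing 5% would take stronger dimorphism and near-complete sorting of the sexes by elevation, which nothing in your design suggests. Uneven sex ratios should mostly add scatter.

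Allometry could also shift shape as size increases, but over a 5% difference that shift should be slight, and your hypothesis already specifies similar proportions.

I would predict that highland locality means average about 0.049 higher in natural log centroid size (0.021 in base ten), while the two sets overlap broadly on the shape PCs, with little consistent displacement. Expect some overlap in size too, particularly for localities with one or two mice. Accounting for geographic distance may widen the uncertainty if highland sites cluster, but the prediction remains larger skulls of much the same shape.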